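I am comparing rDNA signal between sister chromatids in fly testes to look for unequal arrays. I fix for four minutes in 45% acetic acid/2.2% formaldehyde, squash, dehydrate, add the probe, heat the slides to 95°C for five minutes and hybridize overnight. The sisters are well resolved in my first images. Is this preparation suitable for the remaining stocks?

Yes, keep your preparation. Strong acetic acid is a concern when an assay relies on exposing only the strand left after BrdU-directed digestion, because acid damage can then yield signal unrelated to labeling. Your slides are heated to 95°C, which deliberately makes DNA on both sisters available to the probe. There is no strand selectivity to lose, and the 45% fixative is appropriate.

Fix, squash and hybridize the remaining stocks as before. Image them with matched settings, avoid saturation, and compare background-subtracted intensities within each sister pair.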